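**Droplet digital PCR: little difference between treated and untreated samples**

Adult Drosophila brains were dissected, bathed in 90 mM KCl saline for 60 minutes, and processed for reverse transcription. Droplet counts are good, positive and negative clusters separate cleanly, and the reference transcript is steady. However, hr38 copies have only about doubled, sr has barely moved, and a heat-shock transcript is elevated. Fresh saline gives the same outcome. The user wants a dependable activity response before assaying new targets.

**Likely cause.** The brains were collected too soon. Gene induction by KCl lags behind induction by optogenetic or thermogenetic firing, for which 60 minutes is adequate. Weak markers alongside stress transcripts are typical at this stage and need not indicate failed depolarization. Adjusting droplet thresholds or loading more cDNA cannot enlarge a response that has yet to develop.

**Remedy.** Repeat with 90 minutes of uninterrupted exposure, followed by immediate lysis. Keep KCl at 85–90 mM, substituting it for equimolar NaCl. Calculate induction by dividing reference-normalized hr38 copies in treated brains by those in brains kept for 90 minutes in normal saline. Run freshly dissected brains too, to reveal changes caused by incubation alone.

**Verification.** The rise in hr38 should clearly exceed the variation between biological replicates. Support for this exact time is limited, and later collection may give more. Where tissue permits, sample at 60, 90 and 120 minutes, and keep the shortest exposure that gives clear markers without stress genes predominating. Verify any new target with another kind of stimulation.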